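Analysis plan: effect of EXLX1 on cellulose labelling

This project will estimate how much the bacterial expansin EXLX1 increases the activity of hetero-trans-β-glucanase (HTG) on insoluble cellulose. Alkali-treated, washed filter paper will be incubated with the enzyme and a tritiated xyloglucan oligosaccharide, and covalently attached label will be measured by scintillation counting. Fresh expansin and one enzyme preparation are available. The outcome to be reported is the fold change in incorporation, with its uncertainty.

The conventional design would compare reactions with and without expansin at HTG's optimum, pH 5.5. That design risks a false negative, because stimulation is insignificant at this pH. We expect the greatest effect at pH 4.5 and moderate effects at pH 6 and 6.8. Since this pattern is unexplained and rests on limited in-vitro evidence, we will verify it first.

1. We will prepare succinate buffers that give pH 4.5, 5.5, 6 and 6.8 in scaled-up mock reactions, allowing for the shift caused by phosphate.
2. At each pH, triplicate 20 mg papers will receive 20 µl of phosphate-buffered saline containing either 800 ng of expansin or none. Matching blanks will use inactive HTG.
3. Each paper will receive 10 µl containing HTG, 1 kBq of oligosaccharide, 0.45 M sodium succinate and 0.1% bovine serum albumin (BSA). BSA appears to prevent HTG immobilisation on cellulose, so omitting it could let a nonspecific protein effect pass for stimulation.
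4. Sealed reactions will run for 24 hours at 22°C, within HTG's linear range, and will be stopped with 30% formic acid.
5. Before counting, papers will be washed in 6 M NaOH for 12 hours at 20°C, in 6 M NaOH for one hour at 100°C, and in running water overnight. Staff will use alkali-resistant vessels and face protection.
6. We will calculate R = (counts with expansin − blank) / (counts with buffer − blank) and select the pH with the largest reproducible R, provided counts are well above background.
7. Independent repeats at that pH will supply the reported estimate and confidence interval. The full scan will also be shown.

We will attribute the effect to expansin if it increases with dose, persists with additional BSA and disappears when soluble xyloglucan replaces cellulose. Expansin without HTG must give only background.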